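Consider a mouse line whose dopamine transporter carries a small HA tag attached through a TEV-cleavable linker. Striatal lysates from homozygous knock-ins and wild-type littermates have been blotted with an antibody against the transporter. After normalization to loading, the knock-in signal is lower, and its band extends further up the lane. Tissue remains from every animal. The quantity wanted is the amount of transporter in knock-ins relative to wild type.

Within the linear range, normalized signal is S = kA, where A is abundance and k is the combined efficiency of migration into the measured region, transfer and antibody detection. The ratio of genotype means is therefore

R(mock) = (k_tagged / k_wild) × (A_knock-in / A_wild).

Reading this as abundance assumes that the first factor equals one. Yet even a small tag can smear a band and lower k. Loading controls do not measure this factor, and more animals only estimate the same biased product more precisely.

Removing the tag makes the two proteins nearly identical without changing how much each mouse made. The efficiencies should then cancel, leaving

R(cleaved) ≈ A_knock-in / A_wild.

The procedure follows from the conditions for that cancellation.

1. Both proteins must remain detectable, so choose an antibody against the retained portion.
2. TEV must work, so prepare lysates without SDS, heating or cysteine-alkylating inhibitors.
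3. Handling must be equal, so split every lysate of both genotypes into identically incubated protease and mock aliquots.
4. Cleavage must be complete. Start with a 1:50 mass ratio of TEV to protein, at pH 8 with 1 mM DTT, for one hour at 30°C. Increase enzyme or time until the transporter loses its HA signal and runs as one band near wild type.
5. Measurement must be shared, so denature afterward, run all four conditions together, and normalize whole band regions, including smears, to loading.
6. Animals are the replicates, so compute both ratios with confidence intervals across animals.

Provided that protease leaves wild-type signal unchanged, R(cleaved) is the abundance estimate. A rise to about one identifies a detection artifact, while a value that stays low suggests real loss. Evidence for unequal detection rests on one protein and supplies no general value for k, so confirm your result by immunostaining for the native transporter.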